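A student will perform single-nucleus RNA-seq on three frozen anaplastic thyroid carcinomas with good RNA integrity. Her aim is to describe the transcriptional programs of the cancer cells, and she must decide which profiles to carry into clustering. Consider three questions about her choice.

**What is the usual filter, and why can it fail?** It rejects nuclei above 5% mitochondrial counts. In some of these tumors, that means most nuclei, including probable cancer cells.

**What should she use?** She should allow up to 50%, keeping her other thresholds. Though untested against lower ceilings, this preserves the high-mitochondrial cluster.

**How does she then exclude debris?** She subclusters those nuclei and checks gene counts, intronic reads and multiple lineage markers. She drops groups that fail all three checks and keeps the others.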